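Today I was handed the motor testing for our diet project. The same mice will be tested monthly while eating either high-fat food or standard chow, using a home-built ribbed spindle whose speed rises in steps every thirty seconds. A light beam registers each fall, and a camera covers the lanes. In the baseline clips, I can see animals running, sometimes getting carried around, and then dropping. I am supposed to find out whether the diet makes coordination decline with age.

I should record the first full passive revolution, the fall and the number of revolutions in every run, stopping only at a fall or the time limit. The high-fat group will get heavier and may cling less well while stepping normally. With beam times alone, I could mistake that for declining coordination. If I stopped at the first revolution, I could miss the change entirely.

I will call the time before that revolution walking time, using the whole run when there is none. Subtracting it from the total leaves the remaining time, including any return to stepping. Then I can compare the times and counts by diet, sex and month, with repeated measures on each mouse. If the remainders are mostly zero, I will bootstrap whole animals.

A growing gap in walking would fit a coordination problem. A gap only afterward, with fewer revolutions, would suggest holding ability or motivation, so I also need weights and grip measurements. Before writing that walking is spared, I must check that its confidence interval excludes a meaningful loss.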